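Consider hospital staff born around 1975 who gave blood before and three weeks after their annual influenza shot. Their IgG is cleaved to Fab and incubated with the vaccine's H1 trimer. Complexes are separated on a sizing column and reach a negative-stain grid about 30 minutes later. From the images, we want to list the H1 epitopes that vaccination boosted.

A Fab is counted only if it is still bound at staining. After separation, without rebinding, bound Fab B obeys dB/dt = −k_off × B, where k_off is its dissociation rate. Hence B = B₀ × exp(−k_off × t).

At 1,800 seconds, survival is 84% for 0.0001 per second and effectively zero for 0.01. Extra Fab raises B₀ only to saturation, so it cannot compensate.

Yet avidity lets the vaccine recall B cells with fast-releasing receptors. To see their antibodies, we must lower k_off by offering something like the antigen that primed them. Here, that means adding H1 trimers from 1977–1986 and around 1999.

Those trimers also capture pre-existing antibodies, so each needs a baseline. Since strains look alike, we prepare six separate complexes per donor with equal delays. For every site and antigen, we calculate Δ = occupancy after − occupancy before. The boosted set contains all sites with a clearly positive Δ on any antigen.

This loss mechanism is plausible but untested, and its importance within H1 is unknown. Competition assays on paired sera can check the added sites.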